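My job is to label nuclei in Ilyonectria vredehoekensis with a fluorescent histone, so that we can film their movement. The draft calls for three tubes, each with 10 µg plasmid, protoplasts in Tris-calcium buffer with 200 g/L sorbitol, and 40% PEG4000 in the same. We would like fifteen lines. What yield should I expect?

One component is enormously more abundant than the DNA, and is treated as mere support. At that excess, slight chemical preferences can redirect a whole process. I remember that concentrated ascorbate, meant only to feed electrons to a hydrogen-producing dye, can dissolve the aggregates that the dye needs in order to work.

My equivalent is sorbitol. The dye only tells me where to look, but the answer for this species is known: about one transformant per tube. I'd have a handful at best, and might wrongly decide that the tagged histone harms the cells.

Mannitol gives roughly thirty times more. Why is unknown, and osmolarity alone can't explain it, since the two have the same molar mass. Sucrose won't rescue the yield either, despite its better regeneration.

I'll put 200 g/L mannitol in both buffer and PEG solution, warm to dissolve it, and watch for crystals. I'll keep the PEG at 40%, since 20% and 60% give almost nothing.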